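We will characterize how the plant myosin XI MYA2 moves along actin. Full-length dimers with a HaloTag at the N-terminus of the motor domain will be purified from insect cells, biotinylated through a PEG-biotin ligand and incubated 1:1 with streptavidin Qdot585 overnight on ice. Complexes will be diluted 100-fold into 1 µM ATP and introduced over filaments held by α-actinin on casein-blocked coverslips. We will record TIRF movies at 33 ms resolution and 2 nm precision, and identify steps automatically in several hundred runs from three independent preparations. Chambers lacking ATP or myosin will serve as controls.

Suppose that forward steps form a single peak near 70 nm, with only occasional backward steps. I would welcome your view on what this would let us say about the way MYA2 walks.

Let's start with what the dot follows, which is one head. In hand-over-hand walking, that head swings about 70 nm, then stays put while its partner steps. An inchworm advancing one actin half-repeat would move it about 36 nm each time.

Could we be merging two 36 nm steps? At 1 µM ATP, we expect roughly one to a few binding events per second, against 30 frames per second. Only around a tenth of dwells or fewer would be missed, far too few to erase a 36 nm peak, and 2 nm precision easily separates the sizes.

Could the dot distort the gait? It is roughly 20 nm across, but flexibly tethered away from the actin interface. It diffuses across a stride in well under a millisecond, against dwells of hundreds of milliseconds, so drag is negligible. Serious obstruction should produce short or irregular steps, and would hardly create one peak at twice the half-repeat.

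We can therefore read this as processive, strongly forward-biased, hand-over-hand walking, with each head moving about 70 nm and the molecule advancing about 35 nm per step, much like myosin V. That conclusion applies to unloaded motors at low ATP.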